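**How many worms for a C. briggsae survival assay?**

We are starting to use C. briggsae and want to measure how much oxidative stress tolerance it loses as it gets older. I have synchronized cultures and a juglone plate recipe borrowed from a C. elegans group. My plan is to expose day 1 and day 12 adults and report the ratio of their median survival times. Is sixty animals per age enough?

**Best answer**

That ratio could tell you that aging improves tolerance, however many animals you use. In C. elegans, acute juglone resistance can peak near day 3 and then fall, with day 12 adults still outlasting day 1 adults. Your two ages would miss the whole decline. This ranking comes from one laboratory's wild type on FUdR, and other labs differ on the early trend, so pilot the dose and timing in your species.

1. **Add ages before adding worms.** Use days 1, 3, 5, 8 and 12, and calculate the loss from whichever performs best. Day 3 versus old is enough only once your pilot peaks near day 3. Log hours since the final molt, as resistance can improve by day 2.
2. **Make a prediction for each stress.** Borrowing tentatively from C. elegans, expect day 3, then day 12, then day 1 on juglone. Expect early adults to beat old ones under 37°C plate heat, anoxia or osmotic stress.
3. **Expose all ages together.** Stagger the cultures and use one fresh plate batch, starting your pilot at 240 µM. Count hourly, with at least three biological replicates of twenty per age.
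4. **Add other stresses.** Run heat and 2–4 mM paraquat, scoring paraquat daily. It can show a day 3 peak without the unusual day 1 weakness.
5. **Block internal hatching,** which selectively kills reproductive adults, with 25 µM FUdR from adulthood. Repeat the early juglone and heat comparisons without it, since FUdR can itself improve heat survival.
6. **Compare the rankings.** A reversal seen only on juglone is assay-specific. Repeat it before explaining it, and use pumping counts and dye permeability to explore exposure.

Young worms might take up more juglone, but that is untested. Defenses may really strengthen too: C. elegans resistance to severe peroxide can rise until about day 10, and the rise persists with impaired feeding.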